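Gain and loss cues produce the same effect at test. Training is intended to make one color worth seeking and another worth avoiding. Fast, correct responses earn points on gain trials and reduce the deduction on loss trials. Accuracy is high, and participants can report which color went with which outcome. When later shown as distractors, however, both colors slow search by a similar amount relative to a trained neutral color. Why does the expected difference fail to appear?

Most likely, the training taught people to seek both colors. Finding the gain color quickly earns points, and finding the loss color quickly saves points, so attending pays in both cases and avoidance is never reinforced. Good accuracy, explicit knowledge and slowing relative to a trained neutral all suggest that learning worked.

Check the payoffs first. If success versus failure means +10 versus 0 for one color and 0 versus -10 for the other, a good response is worth 10 points in both.

To make attending costly, have correct loss responses lose 10 points on 80% of trials and win 10 on 20%, reversing this for gain. Score neutral trials and all errors and timeouts as zero, and tell people only that they can win or lose. They largely keep responding, and loss capture may disappear. Loss accuracy will lag, so equate learning opportunities by always presenting the color with the fewest correct responses so far. Ask afterward why they won or lost, since deliberate withholding predicts loss capture mainly among those who noticed.

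Two other explanations are worth considering. Attention may follow the size of an outcome regardless of its sign, since even cues for unavoidable punishment can attract it. Alternatively, mean response time may hide a difference in how quickly people disengage, which first saccades and dwell times would help reveal.

To test the cause, cross gain versus loss with whether the outcome depends on performance, matching amounts and frequencies. Capture confined to the performance-dependent colors points to the value of responding, while capture by all four points to outcome salience.

If you want avoidance itself, use choice training in which selecting the loss color costs points and selecting another item prevents that. Search times are insensitive to suppression, so add a choice test to confirm that people learned to reject it. Before calling the present effects equal, check the confidence interval on their difference.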